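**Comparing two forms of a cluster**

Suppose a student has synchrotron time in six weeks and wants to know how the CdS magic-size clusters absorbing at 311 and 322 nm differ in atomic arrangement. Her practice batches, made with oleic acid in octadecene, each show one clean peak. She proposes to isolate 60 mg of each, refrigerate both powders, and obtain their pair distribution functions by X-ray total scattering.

She should synthesize both from cadmium phenylacetate instead. Oleate-capped clusters can partly become ordinary quantum dots during isolation, exaggerating the apparent size and order, whereas phenylacetate helps them survive.

She must also control each powder's temperature from drying through measurement. The 322 nm isomer can switch to 311 nm at 15 °C, and 50 °C reverses this, so refrigerating both could erase the difference she seeks.

Because experience differs among laboratories, she should time the switching herself and confirm unchanged absorption after washing, drying and scattering.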